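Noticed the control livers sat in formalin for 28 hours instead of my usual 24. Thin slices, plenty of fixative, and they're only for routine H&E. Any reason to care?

No, 28 hours is fine. Thin liver slices in plenty of formalin are routinely fixed for 24 to 48 hours, and four extra hours won't make a visible difference on H&E or affect comparison with your other groups. Note the time and process as usual, or move them to 70% ethanol if they have to wait.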